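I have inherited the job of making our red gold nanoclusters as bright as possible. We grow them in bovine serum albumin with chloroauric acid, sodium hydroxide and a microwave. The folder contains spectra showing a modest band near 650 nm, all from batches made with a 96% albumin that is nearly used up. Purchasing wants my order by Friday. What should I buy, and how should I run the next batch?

The old bottle is my biggest handicap. Moving from 96% to at least 98% purity should improve the quantum yield by something like 40%, perhaps because fewer stray proteins take up gold.

My instinct is to order the defatted version and use it straight, since it sounds cleaner and unfolds easily. But base and heat leave either version with about a fifth of its structure helical, and removing fatty acids slightly dims the product. For an unmodified recipe I would buy non-defatted 98% BSA. Since I want the maximum, I will order defatted 98% BSA plus palmitic acid. Six molecules per protein should lift that grade's yield by roughly a quarter.

For 40 mg of protein, I need 6 × 40 × 256/66,400 = 0.93 mg, which is 62 µL at 15 mg/mL in ethanol.

I will stir together 1 mL each of 40 mg/mL BSA and 10 mM chloroauric acid for 90 seconds, then give it another 90 with 0.2 mL of 1 M NaOH. After 10 seconds at 150 W, it rests for 20 minutes. The palmitic acid can go in right afterward.

That timing makes a check easy, and I want one because this advice has a narrow base. I will quarter the first batch and add 0, 2.6, 5.1 and 15.4 µL of stock for 0, 1, 2 and 6 equivalents, bringing each addition to 15.4 µL with ethanol.

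All four will stay undialyzed at 4 °C until their peak around day four. Ages must match, as half the signal can disappear within a month. I will dilute them, excite at 280 nm and integrate only the red band. Against tryptophan (r), QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)², using integrated emission I, absorbance A and refractive index n. A steady climb with dose will settle my recipe.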